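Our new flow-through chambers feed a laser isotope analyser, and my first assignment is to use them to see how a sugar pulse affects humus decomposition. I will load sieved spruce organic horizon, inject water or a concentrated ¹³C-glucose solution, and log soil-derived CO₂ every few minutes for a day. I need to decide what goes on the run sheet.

First, I must add parallel ¹⁵N-ammonium jars. Even continuous CO₂ readings miss the severalfold rise in gross nitrogen mineralisation that accompanies falling native respiration here, likely from microbes mining humus.

I will triplicate water, realistic and concentrated treatments, matching tracer and moisture across jars and chambers. KCl extracts at 0, 4 and 24 hours give ammonium-N (M, which must remain measurable) and ¹⁵N excess (E). The rate over time t is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

If the fluxes oppose, I will report both against controls without declaring decomposition slower or faster.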